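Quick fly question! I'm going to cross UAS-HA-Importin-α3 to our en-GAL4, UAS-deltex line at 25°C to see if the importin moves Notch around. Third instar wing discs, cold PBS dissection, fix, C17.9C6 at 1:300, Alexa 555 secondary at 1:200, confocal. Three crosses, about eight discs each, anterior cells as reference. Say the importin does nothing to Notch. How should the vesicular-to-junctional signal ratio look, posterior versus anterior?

I first need to ask what differs between the compartments if the importin is inert. The en-GAL4 driver expresses both transgenes in the posterior, so those cells still have excess Deltex, while anterior cells have neither. Deltex promotes Notch endocytosis, depleting it from the apical junctions and accumulating it in endosomes. C17.9C6 recognises the intracellular domain, so it will show that relocated pool.

Could that effect be small enough to ignore? I doubt it, because redistribution into conspicuous vesicles is a characteristic result of Deltex overexpression and could easily match or exceed anything the importin does. I also wonder about a second UAS construct diluting GAL4, but that would at most be expected to soften the Deltex effect.

So I expect a clearly higher vesicular-to-junctional ratio in the posterior, even if the importin does nothing. To isolate its contribution, I would cross the same en-GAL4, UAS-deltex line to a neutral construct such as UAS-lacZ, which also matches the UAS dose, and process those discs alongside. I would then compare the posterior-to-anterior ratios between genotypes. An inert importin should give about the same posterior elevation in both.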